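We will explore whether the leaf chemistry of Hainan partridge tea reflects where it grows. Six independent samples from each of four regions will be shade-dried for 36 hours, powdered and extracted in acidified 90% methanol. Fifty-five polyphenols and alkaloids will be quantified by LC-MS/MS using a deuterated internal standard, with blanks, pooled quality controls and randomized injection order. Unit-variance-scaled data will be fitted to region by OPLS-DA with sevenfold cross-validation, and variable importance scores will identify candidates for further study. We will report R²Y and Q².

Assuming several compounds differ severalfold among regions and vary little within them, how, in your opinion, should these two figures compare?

R²Y measures how well the model fits region labels in its training samples, whereas Q² measures how well it predicts labels for samples held out.

With 55 variables and 24 samples, chance fitting deserves consideration. If region had no chemical effect, R²Y could still look impressive, but chance patterns would fail on held-out samples, leaving Q² near zero or negative. Severalfold differences with little scatter within regions would recur in every fold. Scaling gives uninformative compounds equal variance, which should dilute this signal only modestly.

The instrument responds to ion yield, so matrix suppression could also mimic concentration differences, and one internal standard cannot correct every analyte. However, severalfold regional differences in suppression are unlikely in identically prepared leaves of one species, and randomized injection keeps drift from tracking region.

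Both figures should therefore be high, with Q² somewhat below R²Y. As a rough estimate, R²Y would be around 0.9 and Q² 0.7 to 0.9, provided the compounds collectively distinguish all four regions. If some regions overlap, both will be lower. Permuting the labels should collapse Q² even where R²Y stays appreciable, supporting real regional differences in these samples.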